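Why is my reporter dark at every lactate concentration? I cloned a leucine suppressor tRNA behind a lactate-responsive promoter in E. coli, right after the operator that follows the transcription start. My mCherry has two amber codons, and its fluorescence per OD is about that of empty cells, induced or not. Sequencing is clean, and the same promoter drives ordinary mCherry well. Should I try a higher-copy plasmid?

Best answer: Insert a self-cleaving hammerhead ribozyme between the operator and the tRNA, positioned to cut immediately before the tRNA's first nucleotide.

Your operator gets transcribed, so each tRNA starts life with foreign RNA on its 5′ end. An mRNA can often tolerate that, but a suppressor can lose all activity. RNase P removes natural leaders, yet you cannot count on it here. More plasmid would just make more of the same precursor.

Leave the operator where it is to preserve repression. Make the hammerhead's 5′ arm complementary to the first several tRNA bases, and fuse ribozyme to mature tRNA with no restriction scar. End with a processable 3′ trailer and a terminator.

Then measure the old and new plasmids with and without lactate. Include a constitutive suppressor to verify your amber mCherry, and a catalytically dead hammerhead to see whether recovery requires cutting.

Those controls matter, since the fix is established for just one promoter and tRNA, and nobody has settled why host processing falls short. Borrowing a natural tRNA leader might work, but that is untested.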